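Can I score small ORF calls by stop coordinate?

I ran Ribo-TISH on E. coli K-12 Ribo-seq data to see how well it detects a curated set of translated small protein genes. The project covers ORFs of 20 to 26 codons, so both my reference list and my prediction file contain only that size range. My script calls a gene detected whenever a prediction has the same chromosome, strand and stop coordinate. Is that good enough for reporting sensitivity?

Best answer:

Keep your script and match on the stop. Count each reference gene once, divide the number detected by the number in your translated set, and report the result as sensitivity for ORFs of 20 to 26 codons. Make sure both files follow the same convention on whether the coordinates include the stop codon.

You may have seen warnings about scoring Ribo-TISH this way in bacteria. They apply when a prediction can be much shorter than its gene. The program often reports little nested ORFs, so the last 20 codons of a 400-codon gene could be credited as the entire gene. People guard against that by demanding that gene and prediction each cover at least 70% of the other.

Your size range already guarantees this. Two unspliced ORFs ending at the same stop are in the same frame, with the shorter contained in the longer. Your worst possible pairing is 20 codons against 26, and 20/26 is about 77%. Adding the 70% requirement could not remove a single one of your matches.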